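A tetramer is a probe that tags T cells by gripping their antigen receptors. After vaccination against a self antigen, it can match a cytokine assay in blood yet fall short in tumours, probably because receptors there are sparser or weaker. Two methods that agree in one setting can thus diverge where cells are under strain.

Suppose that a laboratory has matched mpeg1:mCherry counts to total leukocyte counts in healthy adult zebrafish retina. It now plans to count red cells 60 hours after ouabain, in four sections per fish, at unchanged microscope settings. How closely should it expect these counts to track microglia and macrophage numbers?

The calibration is being carried into tissue where the cells behave differently, and a label that depends on behaviour may not travel with it. Healthy retina corresponds to blood, and the lesion to the tumour, which suggests an undercount that makes inflammation look milder.

The shortfall does occur: at 24–72 hours, many apparent macrophages lack the reporter. Its cause is uncertain, and there is no established correction factor. The laboratory should stain for the leukocyte marker L-plastin and count positive cells irrespective of mCherry, per 100 µm of retinal length. Before naming them microglia and macrophages, it should confirm on adjacent sections that Mpx-positive neutrophils are few and that H&E shows mostly macrophage morphology.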